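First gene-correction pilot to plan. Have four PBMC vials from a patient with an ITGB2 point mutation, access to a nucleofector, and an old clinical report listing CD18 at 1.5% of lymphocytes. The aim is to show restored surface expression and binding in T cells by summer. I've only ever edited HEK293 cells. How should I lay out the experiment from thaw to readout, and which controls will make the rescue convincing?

I'd use Cas9 RNP with a single-stranded oligo donor, optimized in healthy T cells first. Avoid plasmids, which T cells tolerate poorly. Screen two or three guides cutting within about 10 bases of the mutation, and include a silent PAM-blocking change. Base editor mRNA is a good alternative for a suitably positioned transition.

Budget one vial for baseline and piloting, two for independent repeats, and one as reserve. Restain CD18 first, since that 1.5% could be background, residual expression or revertant cells. If there's a distinct positive population, sort and sequence it before culture. Revertant memory T cells may fail to divide with CD3/CD28 and all but vanish as the deficient cells expand. That's uncertain for ITGB2, so follow their frequency in your unedited controls.

- On day 0, thaw, rest and activate with CD3/CD28 beads at 1:1 and 100 IU/mL IL-2.
- On day 2 or 3, remove beads and nucleofect 1 million cells in 20 µL with roughly 40 pmol Cas9, 100 pmol guide and 100 pmol donor. On a Lonza 4D, start with P3 and EH-115, adding warm medium promptly.
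- Around day 7, stain CD18 and CD11a and sequence the amplicon.
- Around day 14, restain, rest overnight in low IL-2, and measure ICAM-1 adhesion with and without PMA.

Include untreated, mock-pulsed, RNP-only and donor-only patient cells, plus mock-pulsed healthy cells. For binding, add BSA-only wells and a CD18-blocking antibody. The clincher is finding your silent marker enriched in sorted CD18-positive cells, which distinguishes editing from natural reversion.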